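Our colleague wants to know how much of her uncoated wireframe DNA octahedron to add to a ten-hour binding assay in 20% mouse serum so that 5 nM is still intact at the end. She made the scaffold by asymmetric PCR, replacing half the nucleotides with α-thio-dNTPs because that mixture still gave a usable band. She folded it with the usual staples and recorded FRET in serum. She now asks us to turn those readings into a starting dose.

The usual approach is to modify as heavily as the PCR allows and divide the target concentration by the surviving fraction. However, folding fails well before synthesis does. It is impaired at 35% α-thio-dNTPs and poor at 50%, so her dose would include misfolded, easily digested material. Extra staples are unlikely to repair it.

She should remake the scaffold at 20%, using 160 µM normal and 40 µM α-thio-dNTP for each base. She should then compare its folding with an unmodified control by gel and microscopy, and try 15% if loose scaffold is more common.

Next she should follow donor-only and donor–acceptor particles in serum, finishing with DNase. Their donor intensities give E = 1 − I_DA/I_D, and the intact fraction is (E − E_digested)/(E_initial − E_digested). The dose is 5 nM divided by that fraction.

If about half survives, roughly twice the unmodified share, she needs about 10 nM. That expectation rests on one geometry, and FRET only senses structure near the dyes, so she should use her own measured value.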